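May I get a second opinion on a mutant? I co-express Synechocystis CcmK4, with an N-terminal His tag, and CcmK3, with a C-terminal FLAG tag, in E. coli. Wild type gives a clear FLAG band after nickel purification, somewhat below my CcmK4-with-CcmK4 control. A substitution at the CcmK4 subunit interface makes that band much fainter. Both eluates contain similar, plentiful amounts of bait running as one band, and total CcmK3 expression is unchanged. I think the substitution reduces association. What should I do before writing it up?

Repeat the wild-type and mutant purifications side by side from independent cultures, using the constructs you already have. Your interpretation is the natural one.

A faint band can be a tagging artefact when CcmK4 is tagged at its C-terminus, where it appears to be proteolysed, or when both partners are tagged at the same end. You have His at the N-terminus of CcmK4 and FLAG at the C-terminus of CcmK3, which is the preferred arrangement. Your bait is intact and wild type gives a clear signal, so there is no reason to reclone or screen other positions.

Load equal amounts of recovered bait, keep the exposure below saturation, and express each FLAG signal relative to wild type on the same blot. Show the bait gel and input samples beside it. Wild type should fall below the CcmK4 control, since mixed hexamers usually hold only one CcmK3 and are accompanied by CcmK4 homo-hexamers.

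If the decrease repeats, report that the substitution reduces association with CcmK3 in E. coli. Incorporation into native shells remains a separate question.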